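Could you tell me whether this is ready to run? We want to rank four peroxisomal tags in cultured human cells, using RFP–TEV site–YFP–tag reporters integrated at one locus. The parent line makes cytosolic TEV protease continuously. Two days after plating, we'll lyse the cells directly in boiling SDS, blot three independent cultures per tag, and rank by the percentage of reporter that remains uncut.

Most people would worry about cleavage in the lysate, but boiling SDS takes care of that. My concern is that you count on a membrane to separate enzyme from substrate, although its import machinery accepts proteins still bound to one another. Such a barrier may let the enzyme through as a passenger, so that the reaction continues on the far side.

In yeast, imported reporter can still be cut, probably because TEV accompanies it into the peroxisome, and blots can miss tenfold differences between tags. Human peroxisomes also take up folded complexes, so I suspect the same here, though I can't tell you its size. Your percentages would be too low and too similar, and you might pass over the best tag.

Add an imaging pilot before committing. RFP reaches the organelle only if it is still joined to the tag, and remains there whatever is cut later. Without protease, it should be punctate. With protease, locate peroxisomes by YFP in live confocal images and measure B, peroxisomal over cytosolic RFP brightness after background subtraction. Estimate their share of cell volume, v, as mean peroxisome volume times number per unit cell volume, rather than borrowing the yeast value. The fraction imported before cleavage is approximately f = Bv/(Bv + 1 − v).

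If cutting continues inside, f should clearly exceed the uncut fraction on a blot of the same cultures. Base your ranking on f, at a common protease level that leaves RFP measurable in both places.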